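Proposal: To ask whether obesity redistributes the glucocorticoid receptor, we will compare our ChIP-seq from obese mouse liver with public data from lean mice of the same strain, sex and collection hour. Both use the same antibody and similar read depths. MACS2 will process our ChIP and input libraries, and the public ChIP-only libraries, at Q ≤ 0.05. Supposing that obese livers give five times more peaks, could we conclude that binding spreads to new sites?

Review: The two groups would be scored against different kinds of baseline. A count of detections depends on the assumed background as well as on the signal, so the group with the lower estimate can appear richer with no biological difference.

Here the obese samples get their local background from input, and the lean samples from the ChIP itself. One might expect that to make the obese calls more conservative. Yet input can raise counts severalfold, probably by underestimating background in places. The evidence is limited, but an effect of that size could account for your entire expansion.

Please don't assume that a matched input makes a list cleaner. Call the obese samples with and without it at `-q 0.05`, fixing fragment length to the measured insert size with `--nomodel --extsize` and removing blacklisted regions. Trust the input-dependent peaks only if, examined separately, they stand above their flanks and are richer in the receptor's motif than matched random regions. For the comparison between groups, start with no control for either, using one genome size. Report every count, and claim new sites only if they survive that equal treatment.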